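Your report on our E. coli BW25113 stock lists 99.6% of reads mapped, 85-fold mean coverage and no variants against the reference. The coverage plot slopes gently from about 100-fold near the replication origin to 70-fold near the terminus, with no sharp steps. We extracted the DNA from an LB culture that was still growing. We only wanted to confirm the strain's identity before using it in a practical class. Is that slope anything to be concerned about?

No, that slope is just what you'd expect from a growing culture. E. coli copies its chromosome in both directions from the origin, so cells partway through replication carry more copies of the DNA near the origin than near the terminus. Your ratio of about 1.4 is unremarkable for cells still growing in LB, and it can be considerably higher during the fastest growth.

A large deletion or duplication would show up as an abrupt drop or step in coverage, which you don't have. Even at the terminus, 70-fold is ample for calling variants. With 99.6% of reads mapped and no variants against the BW25113 reference, you have the confirmation you wanted, and there is no need to extract or sequence again.

Go ahead and use it for the class. Keep a master glycerol stock at minus 80 °C and streak fresh plates from it for each year's practical, so the students work with the strain you verified. The plot is worth saving for them too, as it shows bidirectional replication in their own strain.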